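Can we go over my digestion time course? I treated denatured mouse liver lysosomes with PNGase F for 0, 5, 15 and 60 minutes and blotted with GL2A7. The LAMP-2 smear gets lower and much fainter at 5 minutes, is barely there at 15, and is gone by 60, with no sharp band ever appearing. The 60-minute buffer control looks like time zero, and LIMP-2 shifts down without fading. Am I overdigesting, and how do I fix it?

Probably not, since PNGase F stops once the N-glycans are gone. GL2A7 can lose its signal on deglycosylated mouse LAMP-2, possibly because its epitope depends on a glycan, so the protein is most likely still there but invisible. That fits a smear that fades as it drops, although the loss doesn't happen in every lab, so confirm it in your samples. A shorter digest would only give you partly deglycosylated protein.

The quickest test, and the likely fix, is to blot the same samples with an antibody against the cytoplasmic tail, which carries no glycans, ideally one validated on deglycosylated LAMP-2. Tail antibodies are generally isoform specific, and one against mouse LAMP-2A suits liver. Probe an uncut membrane and look at about 40 to 50 kDa. If a tighter band builds up as the GL2A7 signal fades, you have your answer and can keep the 60-minute digest. Include a secondary-only blot, since residual mouse IgG heavy chain runs nearby.

If the tail signal disappears too, the next candidate is aggregation of the stripped protein. Transfer the stacking gel as well and look for signal at the wells. To prevent it, denature at 70 °C for 10 minutes in 0.5% SDS with 40 mM DTT, add NP-40 to 1% before the enzyme, and avoid boiling after digestion.

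Proteolysis is less likely given your stable buffer control and LIMP-2, but glycans protect LAMP-2, so removing them could expose it to surviving lysosomal proteases. Smaller fragments would point that way, as would rescue by an inhibitor cocktail containing leupeptin, E-64 and pepstatin A, added before denaturation.

If you only need total LAMP-2 abundance, quantify the whole undigested smear with GL2A7, and confirm with the tail antibody whenever glycosylation might differ between samples.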